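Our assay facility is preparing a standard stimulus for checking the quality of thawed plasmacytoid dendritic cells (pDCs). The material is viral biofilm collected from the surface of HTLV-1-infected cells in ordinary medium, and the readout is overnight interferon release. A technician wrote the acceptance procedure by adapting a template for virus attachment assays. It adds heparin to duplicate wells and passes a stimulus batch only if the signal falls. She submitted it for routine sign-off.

This rule could reject good batches. Virions in biofilm are embedded in matrix and probably inaccessible to a soluble competitor. Heparin added after isolation can raise the interferon response, possibly because its many charges tether the matrix to pDCs. Heparin present during extraction is a different treatment, since it may loosen the material.

The reviewer asked her to remove the requirement for a decrease and to continue collecting biofilm without heparin. She should split each donor's pDCs among medium, biofilm and a soluble TLR7 agonist, test each with and without heparin, and measure interferon at 20–24 hours. A higher biofilm response with a steady agonist response is consistent with improved adhesion and is no reason to fail a batch. The envelope's receptor-binding domain is a better candidate inhibitor, although she must validate it on isolated material.

Enhancement should not become an acceptance rule yet either, because it rests on little evidence. A dose series across batches will show how dependable it is. Interferon also cannot certify infectivity, which requires a separate measurement.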